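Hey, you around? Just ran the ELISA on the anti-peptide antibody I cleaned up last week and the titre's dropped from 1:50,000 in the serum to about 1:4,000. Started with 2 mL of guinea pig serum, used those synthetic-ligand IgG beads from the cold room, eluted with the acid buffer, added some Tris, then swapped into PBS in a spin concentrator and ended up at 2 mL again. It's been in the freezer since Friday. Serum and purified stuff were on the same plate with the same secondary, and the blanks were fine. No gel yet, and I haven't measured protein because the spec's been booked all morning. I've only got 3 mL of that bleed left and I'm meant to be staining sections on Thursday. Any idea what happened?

Most likely the beads never captured most of it. You recovered about 8% of the activity, and 2 mL of serum holds roughly 10 to 20 mg of IgG, enough to swamp a small portion of beads.

Measure protein by Bradford or BCA on the ELISA reader, and titre any fractions you kept. In order of likelihood:

- Low protein with activity in the unbound serum means overloading or poor binding. Rebind it with more beads in their recommended buffer.
- Low protein with little unbound activity suggests it's still on the beads. Elute again, straight into a tenth volume of 1 M Tris, pH 8.5.
- Plenty of protein suggests acid damage, perhaps from too little Tris. That's rarely reversible, so next time neutralise immediately and check for pH 7 to 8 with paper.
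- Activity in the concentrator filtrate means a leak, so reconcentrate it in a new unit.

One freeze is unlikely to cost that much, but mix the thawed tube well and look for precipitate.

For Thursday, use the serum, which often stains perfectly well, and don't risk the remaining 3 mL on another purification. Try 1:500, 1:2,000 and 1:8,000, alongside preimmune or normal guinea pig serum and a peptide-blocked control. About 20 µL should cover it, so freeze the rest in aliquots.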